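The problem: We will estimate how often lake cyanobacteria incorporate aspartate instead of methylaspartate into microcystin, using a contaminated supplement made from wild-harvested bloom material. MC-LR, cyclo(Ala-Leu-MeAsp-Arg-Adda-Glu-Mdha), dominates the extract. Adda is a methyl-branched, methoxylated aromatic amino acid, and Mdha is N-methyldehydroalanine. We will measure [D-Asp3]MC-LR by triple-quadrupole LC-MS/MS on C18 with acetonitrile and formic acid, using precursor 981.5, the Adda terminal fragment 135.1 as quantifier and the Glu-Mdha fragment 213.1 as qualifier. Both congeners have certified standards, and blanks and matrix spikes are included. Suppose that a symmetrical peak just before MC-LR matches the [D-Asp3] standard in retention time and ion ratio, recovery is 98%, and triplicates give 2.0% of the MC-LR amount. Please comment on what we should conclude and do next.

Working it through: Let's ask what this method actually sees. The precursor says that the molecule is MC-LR minus one CH2, but not where the loss is. The familiar impostor has dehydroalanine in place of Mdha, but that would shift the Glu-Mdha fragment to 199, so your matching ion ratio argues against it as a major component. Losing Adda's methoxy methyl would shift 135 to 121, so that goes too. Suppression seems unlikely with 98% recovery, and a fragment made from MC-LR in the source would elute with MC-LR, not before it.

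Now, what is the 135 ion physically? It is just the tip of Adda, comprising the phenyl ring, a CH2 and the carbon bearing the methoxy group. It contains none of the methyl branches. An Adda missing one branch would therefore give 981.5, 135.1 and 213.1, quite possibly in the same ratio. So would glycine replacing alanine, or valine replacing leucine. Neither of your fragments contains residue 3, the very thing you want to measure.

Does retention time rescue us? Only partly, because removing a methyl from a greasy side chain should also move the peak slightly earlier on C18, and coeluting compounds can look perfectly symmetrical. The standard shows where the Asp3 congener elutes, and the spike shows that it is recovered, but neither shows that nothing else is there. With wild material from many strains, a hidden isomer is a real risk, though I can't say that one is present.

We can settle this with the same extract. The MeAsp-Arg fragment at about 286 becomes 272 with aspartate, whereas all those surviving alternatives keep 286. An Adda missing a branch should also reveal itself by shifting the Adda-Glu-Mdha fragment from 375 to 361.

So I would report 2.0% as desmethyl MC-LR, an approximate upper limit for the Asp3 congener in this supplement. Next, collect product-ion spectra across the peak beside both standards, and requantify using 272 once the standards confirm its selectivity. Only if that agrees would I call the figure aspartate incorporation.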